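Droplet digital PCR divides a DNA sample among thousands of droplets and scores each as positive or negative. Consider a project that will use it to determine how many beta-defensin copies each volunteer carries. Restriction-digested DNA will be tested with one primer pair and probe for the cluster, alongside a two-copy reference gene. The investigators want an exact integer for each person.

The whole count rests on one target primer pair. A droplet turns positive only if its template amplifies, so a copy disabled by a primer-site variant is scored as absent. The calculation, twice the target concentration divided by the reference concentration, then lands on an integer one below the truth. More droplets merely narrow the confidence interval around that integer, and replicate wells agree.

This undercount is established for a pseudogene-based paralog ratio test of beta-defensins in Europeans. Its rate there does not transfer to a droplet assay, but the dependence on intact primer sites does.

Exact counts call for several markers. Use multiplex ligation-dependent probe amplification (MLPA), with 10 probes within the cluster and 25 at single-copy reference sites. Process 30–50 samples per batch, include DNAs carrying 2, 4, 6 and 8 copies, and cluster the results with a likelihood threshold of 0.6. A variant at one site leaves the other probes able to register that copy.

Describe droplet-only results as, for instance, "6 detected, 7 not excluded", and take the final integers from MLPA.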